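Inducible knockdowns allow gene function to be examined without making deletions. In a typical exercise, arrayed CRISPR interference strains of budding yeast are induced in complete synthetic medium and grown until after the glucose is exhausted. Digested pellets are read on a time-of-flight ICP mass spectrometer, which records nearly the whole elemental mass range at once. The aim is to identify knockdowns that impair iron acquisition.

Flag raised molybdenum as well as reduced iron or copper, relative to non-targeting controls. When nutrients are plentiful, impaired high-affinity uptake sometimes lowers Fe or Cu, but it can also elevate Mo with no significant shift in Fe, Cu, Co, Mn or Zn. An iron-only filter would discard such strains. Because the Mo-only signature is known from just one synthetic-medium screen, validate it with FET3 and CTR1 deletions. Treat excess Mo initially as possible iron deficiency, whether direct or secondary to copper shortage, and test rescue with each metal. Assess the leading alternative, mitochondrial dysfunction, by growth on glycerol.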